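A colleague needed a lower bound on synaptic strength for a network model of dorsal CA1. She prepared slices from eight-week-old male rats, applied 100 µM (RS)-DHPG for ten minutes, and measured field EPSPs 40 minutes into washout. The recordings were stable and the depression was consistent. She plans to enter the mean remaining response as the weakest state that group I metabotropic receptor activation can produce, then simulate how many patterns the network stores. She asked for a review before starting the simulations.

The usual approach treats 100 µM DHPG as saturating, but in adult rat CA1 it gives only about half the maximal long-term depression (LTD). Although it nearly saturates receptor assays, the EC50 for LTD is near 120 µM dorsally and 70 µM ventrally. Her model would give synapses far too little room to weaken, and the storage estimate would inherit that error.

She needs about 1 mM, with the plateau checked at 3 mM. Preferably, she should proceed as follows.

1. Assign separate slices to vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM. Keep only the first four or so complete dorsal slices and use one cutting method, since preparation affects LTD size.

2. Dissolve DHPG freshly in saline, using 3.7 mg per 20 mL for 1 mM, and check the pH. A 10 mM aqueous stock would dilute the saline by 10%.

3. Record submerged at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Collect input/output curves at one to ten times threshold, before the ten-minute application and 40 minutes afterwards.

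4. Fit lines to EPSP slope against fibre volley amplitude, which controls for recruitment. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

5. Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. If she adds groups, she should compare maxima and EC50 values separately with extra sum-of-squares F tests.

6. Accept the maximum only if the top two concentrations agree and the plateau is well constrained. Millimolar selectivity is unverified, so confirm stable volleys and prevention by combined mGlu1 and mGlu5 antagonists.

Her bound, as a fraction of baseline, is then 1 − maximum/100. These concentrations rest on limited evidence, and modelling later times, repeated induction or spike output would require a fresh plateau check.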